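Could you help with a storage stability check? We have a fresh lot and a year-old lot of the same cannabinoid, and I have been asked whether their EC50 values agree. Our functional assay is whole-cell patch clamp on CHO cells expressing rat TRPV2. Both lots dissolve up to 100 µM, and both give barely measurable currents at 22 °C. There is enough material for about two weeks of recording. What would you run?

I would heat-prime every cell and then test the lots at a steady 42 °C. Priming should give you enough current, but do not return to 22 °C afterward. There, the response may go on growing for minutes, and you would be comparing two sets of unfinished responses whose fitted potencies depend on your timing.

Set up with calcium-free solutions containing 5 mM EGTA externally and 10 mM internally. Alternate the lots through each day. Discard the coverslip after one recording, because the remaining cells have already been heated.

Establish the whole-cell configuration at 25 °C and hold at −70 mV. Before any compound arrives, deliver a single 5 °C/s ramp to about 60 °C. A steep inward current near 55 °C confirms activation. A pulse of 2-APB is not an established substitute.

Next, settle the perfusate at 42 °C, below the threshold for heat activation, and maintain that through every solution change. From a holding potential of 0 mV, sweep from −100 to +100 mV at 0.4 V/s once a second. When the baseline is stable, step through 10, 30, 60 and 100 µM. Let a flat trace decide when you switch, and fill in the steep region once you have pilot curves. Give vehicle controls and untransfected cells the same temperature history so that you can recognize drift and leak.

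For each cell, remove the primed 42 °C baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill slope. Treat −100 and +100 mV separately. Compare the lots as apparent EC50 values under these conditions, and only if both curves level off. Two unresolved fits cannot show that the lots agree.

Experience with this procedure is narrow, so spend the first day confirming that the fresh lot really plateaus at 42 °C.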